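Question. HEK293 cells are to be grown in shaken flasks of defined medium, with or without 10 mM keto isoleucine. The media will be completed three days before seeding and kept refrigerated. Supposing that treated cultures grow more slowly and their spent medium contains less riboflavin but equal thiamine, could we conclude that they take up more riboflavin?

Model answer. That inference assumes that stored preparations stay as they were made. Spontaneous change can erode them, just as a surface protein of respiratory syncytial virus refolds irreversibly in the refrigerator. Any vitamin lost during these three days would be scored as uptake, and a shortage might itself slow growth.

The conclusion is therefore premature. In CHO medium, this dose can deplete riboflavin by very roughly 60% without cells, while thiamine persists despite adduct formation. For HEK293 medium that is a suspicion. Settle it by measuring riboflavin in each finished medium at seeding, and in cell-free flasks incubated alongside. If levels differ, restore the vitamin, confirm by assay, and repeat the comparison.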